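Staining for the protein Pfs16 is meant to count malaria parasites entering sexual development. Shortly after young parasites receive dihydroartemisinin, however, a larger share can stain without more sexual forms emerging. The drug possibly activates a few genes and nothing further, so conversion needs confirming by a later count.

Any treatment that moves an early indicator may get credit for a process that never finishes.

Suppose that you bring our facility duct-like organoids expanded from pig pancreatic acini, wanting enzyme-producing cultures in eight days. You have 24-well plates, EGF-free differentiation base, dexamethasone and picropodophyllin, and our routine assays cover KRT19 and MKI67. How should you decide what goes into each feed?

Choosing by our routine assays would reward a beginning as though it were an ending. Their decline resembles Pfs16 staining, while enzyme expression resembles the later count, so an inferior schedule could look excellent.

Here, though, better measurement may not be enough. In mouse organoids both drugs initiate redifferentiation and then, by an unknown route, obstruct maturation. Continuous dosing lowers both routine markers but blunts late Amylase and Cpa1 induction. We can only suspect this in pig.

We suggest 10 µM dexamethasone with 0.2 µM picropodophyllin on days 0 and 2, and complete replacement with base lacking both on days 4 and 6. Include continuously dosed and base-only wells, and adopt whichever schedule gives the most amylase and CPA1 mRNA on day 8.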